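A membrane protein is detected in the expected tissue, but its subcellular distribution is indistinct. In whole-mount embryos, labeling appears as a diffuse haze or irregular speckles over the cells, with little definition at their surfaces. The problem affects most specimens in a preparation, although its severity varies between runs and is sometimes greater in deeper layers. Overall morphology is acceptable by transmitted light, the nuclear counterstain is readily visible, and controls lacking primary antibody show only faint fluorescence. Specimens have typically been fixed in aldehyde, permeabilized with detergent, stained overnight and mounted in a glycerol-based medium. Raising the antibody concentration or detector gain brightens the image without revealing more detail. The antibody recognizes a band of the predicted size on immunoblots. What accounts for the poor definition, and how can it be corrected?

The likeliest cause is that fixation and permeabilization are disturbing the membrane. Aldehydes fix lipids poorly, so detergent can extract or redistribute an incompletely crosslinked protein, leaving haze and speckles while nuclei and overall shape survive. Use fresh, methanol-free 4% formaldehyde for a consistent time, starting with one to two hours at room temperature, or less for small embryos. Compare 0.1% Triton for 10 to 15 minutes with 0.1% saponin, keeping saponin in all antibody and wash solutions because its effect is reversible.

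Poor antibody access or epitope masking comes next, particularly if only the outer cells stain well. Try shorter fixation, two or three days in primary at 4°C, and longer washes. Some epitopes need heat retrieval or cold methanol fixation instead.

Optical blur may account for the deterioration with depth. Use a confocal with a pinhole of one Airy unit, a No. 1.5 coverslip with spacers, and preferably a glycerol or silicone immersion objective. Equilibrate the embryos fully through graded glycerol.

Nonspecific or aggregated primary also remains possible, since neither an immunoblot nor a no-primary control establishes specificity in tissue. Spin the antibody at about 15,000 g for ten minutes, titrate downward, and test knockout or knockdown embryos if available.

To distinguish these quickly, split one batch across the fixation and detergent conditions, and co-stain with phalloidin and a proven membrane antibody. If phalloidin and nuclei also blur with depth, correct the optics. If phalloidin is sharp but both antibodies are poor, suspect extraction when all layers are affected and penetration when only deep ones are. If only the target is indistinct, suspect its epitope, its antibody or selective extraction.

Cryosections stained with little or no detergent are the best fallback. Should specific puncta persist there, or appear with a tagged protein imaged live, the protein may really reside in vesicles.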